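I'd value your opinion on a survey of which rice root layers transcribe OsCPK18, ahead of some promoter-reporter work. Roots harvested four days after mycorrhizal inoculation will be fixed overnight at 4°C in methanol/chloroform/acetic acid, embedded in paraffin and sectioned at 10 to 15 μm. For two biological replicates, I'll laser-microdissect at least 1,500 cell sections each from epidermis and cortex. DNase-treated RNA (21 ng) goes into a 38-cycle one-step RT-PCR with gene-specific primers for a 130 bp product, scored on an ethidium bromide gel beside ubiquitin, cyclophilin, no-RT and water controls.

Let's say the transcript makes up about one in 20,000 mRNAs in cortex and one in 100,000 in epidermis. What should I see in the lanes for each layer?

Only 21 ng in a single PCR round makes me wonder whether epidermis could look falsely negative, so let me count templates. At roughly 1 to 2% mRNA, that's a few hundred million messages, giving around 15,000 OsCPK18 copies for cortex and 3,000 for epidermis. Your fixative doesn't crosslink, and a 130 bp target tolerates fragmentation. Even if only a tenth gets copied, hundreds of templates remain, which is ample for 38 cycles.

So you should see a 130 bp band from both layers in both replicates, with ubiquitin and cyclophilin positive and the no-RT and water lanes blank. Epidermis may be fainter, although the plateau could hide the fivefold difference.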